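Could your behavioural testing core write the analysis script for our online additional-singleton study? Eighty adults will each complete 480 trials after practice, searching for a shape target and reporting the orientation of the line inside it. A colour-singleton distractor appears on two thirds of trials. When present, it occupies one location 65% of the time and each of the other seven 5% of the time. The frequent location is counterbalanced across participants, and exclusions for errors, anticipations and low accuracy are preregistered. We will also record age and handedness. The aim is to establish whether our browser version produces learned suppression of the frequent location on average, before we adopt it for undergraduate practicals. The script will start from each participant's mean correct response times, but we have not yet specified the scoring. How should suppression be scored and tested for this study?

Each participant gives me about 208 trials with the distractor at the frequent location, 112 with it elsewhere and 160 without it, before exclusions. If the frequent location is suppressed, a distractor there should cost less time, so the natural score is mean correct response time for rare locations minus that for the frequent location. Subtracting the distractor-absent baseline from each would change nothing, because it cancels.

I might worry that difference scores are often unreliable for ranking individuals, but you are asking about a group average. Eighty people give about 80% power for an effect a third the size of the score's standard deviation, and anything much smaller would make a poor practical anyway. Browser timing doesn't trouble me either, since a device's steady delay cancels within each person and its jitter should fall equally on both conditions. Counterbalancing covers naturally favoured screen positions, and age and handedness need no adjustment in this comparison.

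What does differ between the conditions is the preceding trial. With random ordering, a frequent-location distractor follows one in the same place about 43% of the time, against about 3% for a rare-location distractor. Brief inhibition carried over from the last trial could therefore produce a positive score without lasting learning. I expect this to explain only part of the effect, but it can't be separated once the trials are averaged. Removing those repeats still leaves roughly 118 frequent and 108 rare trials, which is ample.

So yes, we can write it. I would compute the means after your preregistered exclusions and the removal of immediate distractor-location repeats, adding that rule to the preregistration. The script will take rare minus frequent for each participant and test those scores against zero with a two-sided, one-sample t test, reporting the mean in milliseconds, its 95% confidence interval and the standardised effect size. If the interval lies above zero, I would be fairly confident that your browser version produces the effect you want to teach.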